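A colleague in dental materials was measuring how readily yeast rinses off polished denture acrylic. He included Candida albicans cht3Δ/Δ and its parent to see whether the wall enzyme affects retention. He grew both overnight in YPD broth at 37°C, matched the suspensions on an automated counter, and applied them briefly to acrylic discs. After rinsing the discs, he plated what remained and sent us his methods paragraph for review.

The suspensions were matched for particles, which does not make them matched for cells. This mutant forms chains and clumps in YPD broth, and both the counter and the plates score a clump as one. With m cells per particle, he undercounts about m-fold. Clumps may also settle and rinse away differently, so correcting the arithmetic would not rescue the comparison. Neither would growing the broth at 30°C.

He should repeat the assay with cells that separate as they grow. Both strains go onto Winge agar, made with 0.3% yeast extract, 0.2% glucose and 2% agar (w/v), for 24 hours at 30°C, and then onto fresh plates for 14 hours at the same temperature. He should scrape them directly into PBS and wash them, without returning them to broth.

Evidence for this preparation is slim, so before loading discs he should count cell bodies in a few hundred particles per strain and confirm that the averages agree. His paragraph should name the medium and culture age, because these can affect the wall.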